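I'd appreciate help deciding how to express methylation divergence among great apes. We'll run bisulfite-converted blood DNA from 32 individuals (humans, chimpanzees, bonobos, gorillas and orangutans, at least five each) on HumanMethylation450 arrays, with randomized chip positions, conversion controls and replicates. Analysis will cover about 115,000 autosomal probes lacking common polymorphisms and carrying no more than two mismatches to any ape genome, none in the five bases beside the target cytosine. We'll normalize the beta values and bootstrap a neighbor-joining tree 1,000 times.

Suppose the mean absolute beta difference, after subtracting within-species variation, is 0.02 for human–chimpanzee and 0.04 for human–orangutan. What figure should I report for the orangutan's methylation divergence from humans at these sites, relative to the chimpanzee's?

The arithmetic is 0.04 divided by 0.02, but I first want to know whether those differences could come from the probes. They were designed for human DNA, and orangutans will carry more residual mismatches than chimpanzees. With sequence divergences of about 1.2% and 3%, I roughly estimate half a mismatch per retained probe in chimpanzees and one in orangutans. That is also a twofold ratio, so a sensible tree with strong bootstrap support wouldn't itself distinguish sequence from methylation.

How large would the artefact have to be? To explain the whole result, each mismatch would need to add about 0.04 to the absolute beta difference, on average. But beta is the methylated signal divided by the total, and a mismatch generally weakens binding to methylated and unmethylated templates together, so much of its effect cancels. The most damaging mismatches, those beside the extension site or several in one probe, have been excluded. Some dim probes will still shift, but an average effect that large seems unlikely.

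If I allow an illustrative 0.01 per mismatch, the distances fall to about 0.015 and 0.03. That would matter for the absolute values, yet leave their ratio unchanged. I can also check this without more experiments, by recalculating on the probes that match all five species perfectly, where I'd expect a similar ratio.

So I would report that the orangutan's methylation divergence from humans is about twice the chimpanzee's, giving the net mean absolute beta differences of 0.04 and 0.02 alongside it. I'd describe this as divergence in blood at these conserved array sites.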